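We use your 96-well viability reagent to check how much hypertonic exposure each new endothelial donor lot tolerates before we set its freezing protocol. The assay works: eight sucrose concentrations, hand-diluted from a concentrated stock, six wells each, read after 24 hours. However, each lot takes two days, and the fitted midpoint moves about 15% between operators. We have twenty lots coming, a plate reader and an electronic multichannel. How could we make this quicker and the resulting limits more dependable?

The biggest gain will come from making the sucrose solutions once for all twenty lots, since hand dilution of viscous stock is the likeliest source of operator differences. Prepare each concentration by weight, verify its osmolality, filter sterilize, and freeze single-use aliquots in sealed deep-well blocks matching your plate layout. Mix thoroughly after thawing.

Timing and washing are the next suspects. Use a saved, slow multichannel program, add and remove solutions in the same order, and fix the temperature, residual volume and seeding density. Having two operators run one lot with shared solutions will show whether handling still matters.

Drop to three wells per concentration, clustering the concentrations around the expected midpoint while keeping an isotonic control and one strongly damaging dose. Two lots then fit in the inner 60 wells with blanks and killed controls. Run four to six lots per batch alongside a banked reference lot, and repeat each on a second day, which tells you more than extra wells.

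Keep the 24 hour recovery, because early readings miss delayed death. Overlapping batches should get you through in about two weeks.

Sucrose can damage attached endothelial cells more than NaCl at the same nominal osmolality, so sucrose alone may understate shrinkage tolerance. This varies between labs, so check your first batch with a matched NaCl series. If the curves differ, use the more damaging solute for the remaining lots, and confirm the limit with your full freezing protocol.

Fit every curve with the same logistic template against measured osmolality, and base limits on about 90% recovery with a margin, since the midpoint already means substantial damage. If the first six lots agree closely, screen the rest at three concentrations and run full curves only on outliers.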